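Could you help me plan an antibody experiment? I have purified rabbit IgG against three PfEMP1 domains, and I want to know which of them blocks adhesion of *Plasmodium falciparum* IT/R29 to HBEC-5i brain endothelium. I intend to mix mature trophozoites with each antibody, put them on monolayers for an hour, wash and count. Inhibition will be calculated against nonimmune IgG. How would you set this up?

Establish your baseline with overnight coculture from ring stage before spending any antibody. IT/R29 forms rosettes, and its trophozoites bind HBEC-5i near background in an hour, leaving almost nothing to block. The overnight protocol gives roughly eightfold more binding.

Suspend unpurified rings at 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 with 10% fetal bovine serum. Add 500 µl per well to eight-well chamber slides with monolayers over 70% confluent. Leave them still overnight at 37°C in 5% CO₂. Remove the chambers and rest each slide face down on tube lids for 30 minutes in a 90-mm dish holding 10 ml of warm, bicarbonate-free RPMI at pH 7.2. Count ten fields, because bound cells cluster.

Labs get differing results with this, so pilot it beside your one-hour assay, matching medium and wash, avoiding agitation and including binding and nonbinding controls. If only the positive control binds, investigate washing losses. If both starts bind similarly above background, keep the short one. If rings clearly win, test your antibodies against nonimmune IgG in overnight coculture.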